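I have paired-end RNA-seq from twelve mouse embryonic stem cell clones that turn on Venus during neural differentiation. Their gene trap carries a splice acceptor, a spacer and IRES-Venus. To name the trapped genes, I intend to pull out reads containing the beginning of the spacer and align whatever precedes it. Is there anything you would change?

Search for the beginning of the Venus coding sequence instead. A clone can fluoresce while splicing to a cryptic acceptor just before Venus, which removes both spacer and IRES and leaves your query nothing to find.

Choose a query long enough to be absent from the mouse genome, search both orientations, and require a mate in Venus. Walk upstream until each read stops matching the vector. That is the real junction, so trim there and align the host portion. How commonly vectors behave this way is unknown, but these reads will test yours.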